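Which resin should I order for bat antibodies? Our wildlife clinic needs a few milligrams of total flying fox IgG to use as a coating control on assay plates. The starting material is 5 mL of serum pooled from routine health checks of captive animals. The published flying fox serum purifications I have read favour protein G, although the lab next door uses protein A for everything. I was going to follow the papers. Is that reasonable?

Yes, order protein G. Published serum preferences can mislead when they are applied to a recombinant antibody, because its single subclass may behave differently from the mixture in blood. You are recovering total IgG from flying fox serum, which is the same material and goal as in those papers, so their advice applies directly. Dilute and clarify the serum, load below capacity, and wash at neutral pH. Elute at about pH 2.7, neutralise straight away, and exchange into PBS. Check the product on a gel as you normally would.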